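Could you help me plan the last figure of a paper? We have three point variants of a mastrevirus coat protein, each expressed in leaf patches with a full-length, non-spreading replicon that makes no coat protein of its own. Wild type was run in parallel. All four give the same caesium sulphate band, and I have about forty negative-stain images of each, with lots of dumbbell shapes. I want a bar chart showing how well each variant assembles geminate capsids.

Build the chart from the shape of each dumbbell's waist. Full-length DNA can give two unfused shells side by side, probably sharing DNA, even when the geminate interface has failed. These doubles band like geminates, so plotting all dumbbells could hide a total defect.

First confirm that all four samples were handled alike, since doubles seem to split readily. Then agree on criteria using wild type and have someone code the images. A straight boundary spanning the whole particle earns a G. Two rounded shells without that boundary earn a D, and a lone shell earns an I. Keep doubtful cases in their own column.

Plot G/(G + D + I), with G/(G + D) beside it. For a variant with no geminates in n particles, show the approximate 95% upper bound of 3/n. Expect some doubles in wild type too.

These categories are not formally validated, so check 2D class averages against a known geminate structure. I would not rely on a half-length satellite control, because even wild-type mastrevirus protein may yield no particles with it. Call a substitution tolerated only if its true geminate fraction matches wild type.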